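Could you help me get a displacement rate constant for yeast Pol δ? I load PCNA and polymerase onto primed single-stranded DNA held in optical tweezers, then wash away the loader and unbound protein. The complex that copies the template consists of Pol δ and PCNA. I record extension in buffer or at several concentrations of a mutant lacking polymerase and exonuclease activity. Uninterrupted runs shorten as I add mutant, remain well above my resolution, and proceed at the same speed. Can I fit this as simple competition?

Yes, simple competition is the right starting model. An inactive polymerase becomes hard to interpret at a complete fork, where it may bind and stabilize the helicase and so lower the spontaneous stopping rate. Your enzyme copies a template that is already single-stranded, with no helicase to stabilize. You can treat the spontaneous rate as constant and proceed normally.

First, split the traces at pauses, using one rule throughout, such as three seconds or more below a tenth of the mean speed. Next, fit an exponential to the resolved run lengths at each mutant concentration c to obtain the characteristic length L. Then use your measured speed v to fit v/L = k₀ + k_ex·c. The intercept is the spontaneous stopping rate, and the slope is the displacement constant you want. Bootstrap over molecules for its uncertainty, and check that the plot is linear.

Binding after the resident has left would not shorten runs below your washed baseline, so your shortening supports displacement. Report the constant for Pol δ–PCNA at your tension and over your concentration range.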